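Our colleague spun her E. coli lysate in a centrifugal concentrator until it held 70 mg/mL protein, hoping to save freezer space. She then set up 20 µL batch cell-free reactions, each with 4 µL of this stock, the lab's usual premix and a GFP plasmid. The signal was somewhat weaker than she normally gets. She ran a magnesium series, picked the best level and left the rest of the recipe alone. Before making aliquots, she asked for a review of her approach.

Her approach is sound. The usual nucleoside triphosphate (NTP) supply becomes a concern when extract protein in the assembled reaction is well above 10–20 mg/mL. Yield can then fall sharply, and two to three times the NTPs can restore much of it. Her stock, however, is diluted fivefold, so the reaction contains an ordinary 14 mg/mL. Extra NTPs could inhibit at that level. Retuning magnesium was the right response to a newly processed lysate. She should keep the premix, confirm her chosen magnesium level on another day and freeze the aliquots.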